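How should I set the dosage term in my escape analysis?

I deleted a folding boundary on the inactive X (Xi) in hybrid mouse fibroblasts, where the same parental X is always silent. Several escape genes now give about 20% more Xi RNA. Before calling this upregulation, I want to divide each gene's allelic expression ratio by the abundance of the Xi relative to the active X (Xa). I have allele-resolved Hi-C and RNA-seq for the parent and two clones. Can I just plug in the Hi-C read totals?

Best answer: Your deletion alters Xi folding, and your dosage estimate would come from a contact assay. Intrachromosomal (cis) pairs overcount the Xi, sometimes by a fifth, which could divide away your entire expression effect. Scaling to the parent is unreliable because the inflation can be larger in edited clones.

Take the dosage term from interchromosomal (trans) pairs only:

1. Keep deduplicated trans pairs with MAPQ ≥30 at both ends, dropping Xi–Xa pairs.
2. Assign each end using its own variants. Call the counts from the Xi's parent I and those from the Xa's parent A.
3. Discard autosomes with outlying I/A, then calculate D = [I(X)/A(X)] / [ΣI/ΣA], summing over the remaining autosomes in that library.

If D lies within the spread of equally normalized autosomes, use a dosage term of 1. Otherwise, divide your Xi/Xa expression ratios by D. Sensitivity to small aneuploid subpopulations is untested, so with an effect this modest, check D against genomic DNA.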